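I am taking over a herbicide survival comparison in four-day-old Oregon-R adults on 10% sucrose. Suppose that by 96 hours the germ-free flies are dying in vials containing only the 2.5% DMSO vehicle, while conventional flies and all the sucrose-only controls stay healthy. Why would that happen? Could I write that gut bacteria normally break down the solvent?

No, that would outrun the evidence. The pattern itself is real: this much DMSO kills young germ-free Oregon-R flies on sucrose and spares conventional ones. Its cause is unsettled. Missing microbes might matter, but so might bleaching and ethanol-washing the embryos, or rearing them differently. I can fix the assay without explaining the deaths. I'll move everyone to 0.25%, first comparing survival at 0%, 0.25% and 2.5% in each microbial condition, including any recolonized flies. Once the shared level matches solvent-free survival, I'll measure the herbicide against each group's vehicle control.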